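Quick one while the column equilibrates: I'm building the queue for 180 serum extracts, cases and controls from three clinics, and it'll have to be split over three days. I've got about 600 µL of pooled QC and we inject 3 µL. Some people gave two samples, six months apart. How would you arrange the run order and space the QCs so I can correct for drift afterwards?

Run 60 samples a day, with each day balanced for clinic and case status. Keep each person's two samples on the same day, and randomize the order within days.

Start each day with a blank and about ten conditioning QC injections. Then inject a QC before the first sample, after every five, and twice at the end. Finish with another blank.

That's about 24 QC injections daily, or 216 µL overall, so you have enough. Freeze three 180 µL aliquots and use a fresh one each day in a low-volume insert, keeping the remainder for reruns.

Afterwards, drop the conditioning injections, fit a LOESS curve per feature per day, and align the days on their QC medians. Hold out a few QCs to check the correction independently.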